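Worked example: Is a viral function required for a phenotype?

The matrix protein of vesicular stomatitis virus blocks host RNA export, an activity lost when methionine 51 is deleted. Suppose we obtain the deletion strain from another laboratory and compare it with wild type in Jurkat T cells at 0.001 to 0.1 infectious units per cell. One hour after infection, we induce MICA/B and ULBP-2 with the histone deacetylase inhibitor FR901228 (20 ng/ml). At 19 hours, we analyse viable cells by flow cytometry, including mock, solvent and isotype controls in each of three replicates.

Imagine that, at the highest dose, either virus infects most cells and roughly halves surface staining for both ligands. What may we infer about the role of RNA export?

Let's start with what each explanation predicts. If the virus needs to block RNA export to lower these ligands, removing that activity should restore staining towards the level in drug-treated, uninfected cells. Instead, we see about the same halving with both viruses. Most cells are infected in each case, and we are measuring viable ones, so neither failed infection nor dead-cell staining readily explains the match.

Could our mutant really be wild type? Revertants would have to account for a large share of the infections to reproduce the full effect. Restoring a deleted codon is far harder than reversing a point substitution, so that is unlikely. Sequencing a borrowed stock is sensible housekeeping, but we have no particular reason to doubt this one.

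Next we ask whether the comparison carries over to Jurkat cells. In cells with strong antiviral responses, the mutant induces interferon and spreads poorly, so we could end up comparing very different amounts of infection. Here we have permissive leukaemic cells and a drug that tends to dampen those responses, and we know that both viruses reached most of the culture. The mutant's export defect does not depend on interferon. It reflects the matrix protein's failure to engage the conserved Rae1–Nup98 machinery, so we expect it to hold in these cells too.

We may therefore infer that the matrix protein's block of RNA export is not required for the reduction in surface MICA/B and ULBP-2 under these conditions. Something the mutant retains is sufficient. That could be inhibition of translation, disturbed trafficking or increased shedding, which this experiment does not distinguish, so we stop short of claiming a mechanism aimed specifically at these ligands.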